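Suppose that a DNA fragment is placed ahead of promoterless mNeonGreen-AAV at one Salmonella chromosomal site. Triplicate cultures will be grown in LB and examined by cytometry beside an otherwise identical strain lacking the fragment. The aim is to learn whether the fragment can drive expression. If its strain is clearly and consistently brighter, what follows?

The design uses a component outside the setting that established its performance, which can make expectations too generous. AAV is known mainly from plasmids, and at single copy it can extinguish even a strong promoter's signal, probably by removing immature protein. Findings differ between laboratories, so a dark result would need checking with an untagged control and the gentler ASV.

The supposed result, however, is bright, and the question is only whether expression occurs. Degradation may well reduce the signal, but cannot create it, and both strains carry the same tag. Conclude that the fragment drives expression under these conditions, and report the comparison as it stands, without retagging.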